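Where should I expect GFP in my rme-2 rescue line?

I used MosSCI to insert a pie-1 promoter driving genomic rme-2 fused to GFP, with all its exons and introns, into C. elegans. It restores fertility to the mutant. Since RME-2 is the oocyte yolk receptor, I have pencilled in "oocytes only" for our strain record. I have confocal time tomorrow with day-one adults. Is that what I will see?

Expect oocytes, and probably intestine as well. Your prediction accounts for the promoter and the protein's usual location, but you also inserted the introns. Those of the yolk receptor gene contain putative sites for GATA factors, which drive intestinal transcription. They could explain gut expression from this kind of construct, although their role has not been tested and the relative brightness is uncertain.

Bring untagged day-one adults tomorrow. Capture whole worms of both strains with identical settings, including one acquisition sensitive enough for faint tissues. Gut granules will glow in both, so do not decide by eye. Subtract the untagged mean intestinal intensity from your line's values, then compare the remainder with variation among the controls. Check that any excess is specific to the GFP channel and appears in another independent insertion.

Restored fertility tells you the fusion works, but says nothing about confinement. If you need "oocytes only," try cDNA with synthetic introns and confirm both its pattern and its rescue. Gut GFP would not show that endogenous RME-2 is intestinal.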